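Dear student,

Anyone running a Western blot would assume that a band recognised by three suppliers' antibodies is the right protein. Yet all three can pick out the wrong one, probably because they recognise overlapping regions and stick to the same bystander. Removing the real protein and seeing which band fades is far more telling. Tests with a common blind spot cannot vouch for each other, which brings me to your project.

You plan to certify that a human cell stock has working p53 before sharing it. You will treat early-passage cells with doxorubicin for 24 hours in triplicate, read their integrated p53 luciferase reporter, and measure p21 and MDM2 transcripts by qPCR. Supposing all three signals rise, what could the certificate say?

Your readouts, like those antibodies, recognise one thing: transcription from promoters packed in chromatin. Anything else that opens those promoters could fool them together. Doxorubicin slips between DNA bases and dislodges histones, and such intercalators can activate an integrated reporter without p53. At least one also induces endogenous targets that way, probably because their nucleosomes are easily displaced. You could therefore certify a stock whose p53 is dead. Laboratories differ on this effect, so check it in your cells.

Agreement between reporter and qPCR does not establish p53 activation. Run matched p53-knockout cells beside your stock, confirming the protein's absence after treatment, since untreated cells contain little anyway. Add etoposide, which damages DNA without evicting histones and should activate the reporter only where p53 works. Sign the certificate if your stock responds to etoposide and the knockout does not.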